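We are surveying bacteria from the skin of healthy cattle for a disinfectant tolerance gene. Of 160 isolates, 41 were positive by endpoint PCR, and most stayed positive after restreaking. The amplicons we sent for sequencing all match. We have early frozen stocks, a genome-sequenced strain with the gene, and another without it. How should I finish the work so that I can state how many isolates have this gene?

Quantify the gene against the chromosome in all 41 isolates, and look for roughly one or more copies per genome. Endpoint PCR can detect template a thousand to millions of times below that level. Such traces can outlast five single-colony passages and give matching sequences, so neither of your checks establishes carriage.

1. Extract DNA from an early, purified culture of each isolate.
2. With equal DNA inputs, run replicate qPCRs for the target and a single-copy chromosomal gene such as *tuf*. Include your carrier, your noncarrier and an extraction blank.
3. Inspect the melting curves. For each assay, plot Cq against log10 template amount and calculate E = 10^(−1/slope).
4. Calculate R = E_target^ΔCq_target / E_reference^ΔCq_reference, where each ΔCq is the carrier's Cq minus the isolate's.
5. Plot log R and look for clusters. R near 1 supports carriage, allowing about twofold either way for a chromosomal gene, although plasmid copy number can shift it further. Report values around 0.001 or lower, about ten or more cycles late, as trace signals. For intermediate values, test several individual colonies for mixture or gene loss.
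6. Repeat the qPCR across about five passages. Stable carriers hold their level, while traces fluctuate far below it or disappear.
7. Sequence the genomes of representative and ambiguous isolates. Expect the gene within recognizable flanking sequence, at or above chromosomal depth. Search the raw reads as well, since assemblies can miss plasmids. With only a few positives, you could have gone straight to this step.

The boundaries come from limited evidence, so use those genomes to check them for your gene. Nobody can yet say how far your count will fall. Leave the source of any traces open, because abundance alone cannot separate extracellular DNA, rare carrier cells and laboratory contamination.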